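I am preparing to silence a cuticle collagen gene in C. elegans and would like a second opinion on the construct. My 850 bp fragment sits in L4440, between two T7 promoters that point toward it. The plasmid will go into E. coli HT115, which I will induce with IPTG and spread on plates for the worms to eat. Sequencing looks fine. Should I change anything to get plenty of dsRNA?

Keep the plasmid you have and induce it as usual. Inward-facing promoters cost severalfold in yield when dsRNA is transcribed in vitro, where it pays to rebuild with outward-facing promoters and two target copies. Your RNA, however, will be made inside E. coli. In those cells, the inward arrangement does as well or somewhat better for targets of about 400 bp and longer, and yours is 850 bp. Seed the plates, include an empty-vector control, and confirm the knockdown in the worms.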